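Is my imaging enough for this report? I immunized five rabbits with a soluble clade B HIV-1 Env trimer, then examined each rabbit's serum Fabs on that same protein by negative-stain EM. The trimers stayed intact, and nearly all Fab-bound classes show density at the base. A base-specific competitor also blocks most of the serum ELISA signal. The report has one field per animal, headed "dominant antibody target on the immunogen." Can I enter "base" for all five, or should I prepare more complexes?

Yes, you can enter "base" with the data you have.

Extra complexes matter when you want to list everything an animal targets, call a site untargeted, or claim that one vaccine elicits a response that another does not. The immunogen alone can miss antibodies that are probably subdominant, particularly those against conserved gp41 sites. For those questions, you would also complex each animal's Fabs separately with a related trimer it had never received and combine the two maps.

Your form, however, asks for the dominant target on the immunogen. An unseen minor response would not change that answer, and the immunogen is the appropriate protein on which to judge it. Another strain's trimer could lose strain-specific binders and give you a different ranking.

Confirm the footprint by docking an Env model into each rabbit's reconstruction, fill in the field, and cite the competition ELISA as independent support, since particle counts are only a rough guide to abundance. State which trimer you used, and avoid shortening "predominantly base" to "base only."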